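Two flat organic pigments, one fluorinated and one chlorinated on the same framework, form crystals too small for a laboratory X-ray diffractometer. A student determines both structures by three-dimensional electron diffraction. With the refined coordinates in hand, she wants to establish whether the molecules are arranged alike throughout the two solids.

Question 1. What could a quick verdict of "isostructural" get wrong?

It could mistake partial agreement for identical packing, whichever instrument supplied the coordinates. XPac may find a shared 3-D arrangement, or construct, that contains only every other molecule. For flat pigments, Mercury's standard 15-molecule packing overlay may stay inside a double layer and miss a change in stacking.

Question 2. How should she make the comparison?

She should select equivalent framework atoms in XPac, begin with default tolerances, and examine whether any molecules fall outside the construct. In Mercury's Crystal Packing Similarity, she should permit molecular differences, start at 20% for distances and 20° for angles, and request at least 20 molecules, preferably 30 for such flat ones. If the displayed cluster remains within a double layer, she must enlarge it.

Question 3. Which outcome justifies the claim?

Every molecule must belong to the construct, and the larger cluster must superimpose in full. A small dissimilarity index or root-mean-square deviation is insufficient, because both ignore whatever failed to match.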